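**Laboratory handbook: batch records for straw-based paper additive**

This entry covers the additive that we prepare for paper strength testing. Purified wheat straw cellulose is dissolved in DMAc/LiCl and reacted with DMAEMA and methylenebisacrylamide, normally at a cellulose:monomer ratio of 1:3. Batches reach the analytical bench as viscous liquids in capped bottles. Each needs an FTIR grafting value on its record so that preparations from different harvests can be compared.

Complete steps 1–4 before the sample touches water. Liquid batches can hold crosslinked PDMAEMA particles of around 30 µm, which precipitating cellulose traps and no wash dissolves. They can raise the reading tenfold or more, making a poorly grafted batch look excellent.

1. **Confirm that the batch flows, and view a drop in dark field.** This reveals particles and undissolved straw fibres. The procedure is unsuitable for set gels or incompletely dissolved cellulose. Retain some unprocessed liquid for comparison.
2. **Bring 10 mL to 50 mL with DMAc/LiCl (about 6.6 wt% LiCl) in dry glassware.** Thinning lets particles settle while the cellulose remains in solution.
3. **Centrifuge for 10 minutes at about 1,450 × g, then decant.** This removes what may be the largest source of ester signal. Keep the pellet. Low-monomer batches may yield none.
4. **Filter the supernatant on a 10–16 µm frit.** This catches stray particles. Their size is not established for straw preparations, so inspect the filtrate and repeat with more diluent and a longer spin if needed.
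5. **Stir the filtrate into 500 mL of deionized water.** The cellulose can now regenerate without enclosing coarse gel.
6. **Steep the product, pellet and retained sample separately for five days, with new water every two days.** Solvent, salt, monomer and free chains need time to diffuse out.
7. **Vacuum-dry to constant mass and collect three spectra.** Moisture distorts both weights and bands.
8. **Check the pellet.** Expect PDMAEMA bands at 1724, 2769 and 2824 cm⁻¹. Flag any band at 897 cm⁻¹, because cellulose loss may make the product unrepresentative.
9. **Enter the product's R = I(1724)/I(897) as the batch value.** Log pellet mass and unprocessed R separately, because the bias is specific to each batch.

R compares batches but cannot establish covalent bonding, as fine gel or entangled chains may remain. Do not quote mass percentages without calibrating against known blends.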